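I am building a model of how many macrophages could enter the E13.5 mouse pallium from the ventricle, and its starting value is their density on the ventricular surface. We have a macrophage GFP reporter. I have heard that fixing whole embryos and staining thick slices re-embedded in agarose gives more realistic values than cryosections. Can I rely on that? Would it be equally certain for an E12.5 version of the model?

Yes, for the E13.5 pallium. The full procedure keeps surface density and position close to those of living embryos, as established in at least one reporter line. Slide-mounted cryosections undercount these cells and would start your model with too small a supply.

Give whole embryos an overnight fix in 4% paraformaldehyde at 4°C, and make 500 µm vibratome slices of hemispheres in 1% agarose. Transfer each in its agarose to a coverslip bearing 1 mm corner pillars. Gently top up with 1% agarose, add a second coverslip, and remove both after setting. Stain in the gel and count by confocal. Keep every step, because fixation and cutting might supply much of the benefit, and the second gel's own share is unknown.

In a few slices, confirm that native GFP coverage is even and that counts hold through staining.

At E12.5, these slices show plenty of surface macrophages, but nobody should yet assume that equals the living density. Build the E13.5 model on your checked slice counts, and arrange live imaging to calibrate the E12.5 version.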